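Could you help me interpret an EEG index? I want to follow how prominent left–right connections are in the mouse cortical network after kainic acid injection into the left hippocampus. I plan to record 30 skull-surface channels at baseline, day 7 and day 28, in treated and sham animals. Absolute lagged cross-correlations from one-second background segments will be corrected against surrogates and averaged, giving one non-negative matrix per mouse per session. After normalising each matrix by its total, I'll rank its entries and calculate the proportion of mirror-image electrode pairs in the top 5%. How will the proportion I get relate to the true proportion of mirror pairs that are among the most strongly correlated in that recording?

I'll start with what the mouse experiences. It is carried to the rig, handled and connected, perhaps under brief anaesthesia. For some minutes it may be groggy or highly alert, and then it settles. Its coupling between hemispheres will shift with those states, so I'd allow a consistent recovery period and select comparable quiet wakefulness. The kainate injury, however, develops over weeks and won't disappear during a transfer or a wait. The animal is still in the condition of interest, and arousal affects what the recording contains without making its ranking wrong.

Next I wonder whether normalisation could manufacture a change. If the injured hemisphere becomes more synchronous internally, the matrix total rises, and an unchanged left–right connection gets a smaller normalised value. That would matter if I compared those values across days. Here, though, every entry in a matrix is divided by the same positive number. To alter the index, that division would have to move one pair past another, which it cannot do. Its effect is exactly zero.

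Mirror pairs can still drop out of the top group because other connections strengthen. But that is a real loss of prominence, which is what you want to follow, even though it needn't mean weaker absolute synchrony.

So I expect your proportion to equal the proportion among the strongest connections in that recording, with strength defined by your surrogate-corrected lagged correlation. Normalisation biases it neither up nor down. Thirty channels give 435 unique pairs, so the top 5% contains about 22, and there are at most 15 mirror pairs. I'd divide the mirror pairs selected by the number available to get the fraction that rank among the strongest, keeping that definition throughout. A fall relative to shams would then mean that mirror connections have become less prominent.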